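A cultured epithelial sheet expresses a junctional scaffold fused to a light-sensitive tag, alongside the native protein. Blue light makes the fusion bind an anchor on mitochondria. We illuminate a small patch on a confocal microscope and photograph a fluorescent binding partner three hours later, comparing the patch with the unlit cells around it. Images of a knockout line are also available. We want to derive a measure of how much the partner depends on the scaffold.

Start with what produces the signal. Let C(d,t) be the partner's cytoplasmic intensity at signed cell distance d from the patch and time t. If its total amount is constant, then:

Change in C ∝ cumulative release − cumulative return.

Release depends on how many complexes fail. Because scaffolds make multiple contacts, extracting the fusion may also disable complexes containing native protein. Release therefore need not scale with the tagged fraction. Test the fusion with and without native scaffold, vary their ratio, and stain for the native pool, whose location a blot cannot show.

Return can cancel release within an hour, so the change at three hours may be zero despite strong dependence. A knockout may also show nothing, possibly through adaptation. Hence, clear the scaffold quickly and image beforehand, immediately afterward and at least hourly. Score any polarity separately, since returning protein may be disordered.

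Next, consider the reference. Your comparison gives:

Observed difference = effect in patch − effect in reference.

Junctional complexes couple cells, so the last term may be positive even in darkness. Measure C in a fixed-size circle clear of membranes, moving outward cell by cell on each side. Keep the sides separate, average per sheet, and take the reference where the profile reaches baseline. The measure you need is:

Excess(d,t) = C(d,t) − C(reference,t).

A partner can also loosen without visibly moving. Photobleach several partners and calculate stable amount = prebleach intensity × (1 − normalized recovery plateau).

Finally, test the assumptions. Confirm unchanged partner totals, E-cadherin and cytoskeleton. Run dark, light-only and anchor-without-target controls, and use neighbors lacking the fusion to exclude stray activation. Repeat with an inducible protease.

Dominant disruption has been shown for one scaffold in one fly tissue, and its mechanism is unproven, so establish the timing and reach in your own cells.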